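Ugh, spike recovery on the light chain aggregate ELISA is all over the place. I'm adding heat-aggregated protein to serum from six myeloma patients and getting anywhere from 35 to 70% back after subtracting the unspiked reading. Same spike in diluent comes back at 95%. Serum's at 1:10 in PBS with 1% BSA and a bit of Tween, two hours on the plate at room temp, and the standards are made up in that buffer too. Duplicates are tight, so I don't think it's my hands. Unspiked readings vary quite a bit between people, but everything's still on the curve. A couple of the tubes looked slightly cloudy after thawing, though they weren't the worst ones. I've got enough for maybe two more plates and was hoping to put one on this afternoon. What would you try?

My best bet is serum matrix interference at 1:10, given the tight duplicates and good recovery in diluent. I'd use this afternoon's plate for a dilution series, which also helps separate the likely causes.

1. Serum proteins may be suppressing binding relative to your buffer standards. Healthy serum would recover poorly too. Dilute further and make the standards in equally diluted pooled serum.
2. Patients' own free light chain or paraprotein may be competing for capture antibody. Healthy serum would recover well, and the worst patients should have the highest levels in their clinical records. Dilution helps, but you may need aggregate-selective capture.
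3. Serum may be coating or breaking up the heat-made aggregates. Recovery would fall with preincubation, so spike just before loading, bearing in mind that patient aggregates may behave differently.

Run all six sera at 1:10, 1:40 and 1:160, spiked and unspiked, in duplicate. Add the same mid-curve spike after diluting. That takes 72 wells, leaving 14 for standards and blank, two for spiked diluent and eight for healthy serum at 1:10. Use those eight for duplicates of unspiked, freshly spiked, spiked an hour earlier, and spiked with excess unheated light chain added. Keep the buffer and incubation unchanged.

Spin all the sera at 10,000 g for ten minutes first and avoid any fat layer. The cloudiness is unlikely to be the main problem, but save the pellets in case they contain real aggregates.

Choose the lowest dilution giving 80 to 120% recovery in all six, then confirm it on your last plate. If the unspiked signals fall off the curve before recovery improves, use that plate for standard addition instead, with zero and three spike levels per patient, and treat the results as estimates.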